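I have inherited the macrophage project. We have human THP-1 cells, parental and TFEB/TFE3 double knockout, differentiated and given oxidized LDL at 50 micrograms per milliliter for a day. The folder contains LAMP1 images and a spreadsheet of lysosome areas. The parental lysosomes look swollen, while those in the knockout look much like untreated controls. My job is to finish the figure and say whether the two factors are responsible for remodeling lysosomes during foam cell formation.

I know what went into the medium, but nothing here tells me what went into the cells. Fibroblasts lacking these factors can take up less even in full medium, accumulating less dextran and no detectable extra cholesterol from liposomes. If our macrophages behave similarly, their lysosomes might look healthy because little LDL arrived. Findings vary between labs, and this is another cell type, so I need to check directly.

First I will run several doses and times in both lines, with matched vehicle and extra high doses for the knockout. After washing, I will calculate load as treated cholesterol minus vehicle cholesterol, each per milligram of protein. I need early samples because later ones mix uptake with retention. Labeled particles will show whether the cargo reaches lysosomes.

Alongside that, I will pulse briefly with a pH-insensitive fluorescent dextran, using one set of imaging settings that avoids saturating parental cells and detects knockouts above background. Staining CD36 would be quicker, but receptor abundance does not tell me how much entered.

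Then comes the decisive part, which is choosing each line's dose to give the same load. I will aim for three levels, hold the incubation time constant and check vehicle toxicity throughout. The original equal-dose condition stays as a measure of the total effect, and it will suffice if loads already agree.

In the final experiment I will measure load again and fit area = genotype + load + genotype × load over the shared range. Coinciding curves would point to delivery, and distinct curves would support a later role. Without overlap, I must call the question unresolved and try loading before acute depletion.

Finally, I will look for nuclear TFEB and TFE3 and induced target genes in parental cells. Finding neither would weaken the story. Adding the genes back cannot settle it, since that might merely repair uptake.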